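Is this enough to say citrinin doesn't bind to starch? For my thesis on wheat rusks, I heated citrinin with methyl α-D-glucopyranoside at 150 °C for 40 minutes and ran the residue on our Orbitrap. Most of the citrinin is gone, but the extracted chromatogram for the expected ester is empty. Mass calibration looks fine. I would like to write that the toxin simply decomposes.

No, because that glucoside can destroy citrinin without giving recognizable conjugates, even though starch does form them. You need to repeat the experiment with the polymer.

Dry 100 mg soluble starch overnight with 100 µL water and 200 µL of 1 mg/mL citrinin in acetonitrile. Heat it uncapped for an hour at 140 °C. Digest with 100 µL thermostable α-amylase in 2 mL water (95 °C, 30 minutes). Mix cooled supernatant with four volumes of acetonitrile, centrifuge, and dilute to 40% acetonitrile. Run triplicates alongside each ingredient heated alone.

Then change your extraction masses. The main products have shed CO₂ as well as water, so an ester search can miss them even in starch. In positive mode, extract 369.1544, 531.2072 and the more doubtful 693.2600 within 5 ppm. Credible peaks precede citrinin, are over twice the starch blank and don't occur with citrinin alone. Check MS/MS for 207.102, since the evidence for these structures is still thin. Whatever you find, don't report the missing citrinin as the amount bound.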